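When a measurement tops out long before the activity behind it does, strong and weak samples read alike.

Membrane biochemists meet this when they judge a protein's attachment to lipid rafts by its resistance to detergent. In the cold, even loosely attached protein holds on. Near 20°C, weakened attachment can give way while normal attachment survives, and the samples separate.

Pharmacologists meet it with US28, a receptor that signals without a ligand. When cells make less of it, the signal falls far less than the protein does, probably because a little receptor nearly saturates the machinery downstream. In both cases, a comparison made on the plateau understates the loss.

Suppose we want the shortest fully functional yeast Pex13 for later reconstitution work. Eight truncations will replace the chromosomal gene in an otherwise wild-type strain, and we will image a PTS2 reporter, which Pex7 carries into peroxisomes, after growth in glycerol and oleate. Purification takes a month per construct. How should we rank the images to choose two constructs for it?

A ranking needs a score that can still move among the best candidates. Here, plentiful Pex7 corresponds to cold extraction or abundant receptor. Spare carrier and fresh synthesis can apparently sustain delivery even when recycling fails, so damaged truncations may tie with intact ones, and we could spend months purifying them. As with temperature, the useful setting is intermediate, since removing Pex7 entirely would make every strain fail.

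Rank the constructs with carrier limiting. Insert a tetracycline-responsive riboswitch before the PEX7 start codon, and begin with 250 µM tetracycline for 16 hours at 30°C. Aim for tenfold less protein, matched across strains by immunoblot, with full-length Pex13 still supporting import. Compare peroxisome-to-cytosol ratios at both levels. Before committing to the finalists, clear native-expression lysates at 2,000g, pellet organelles at 20,000g, and reject constructs that accumulate excess Pex7 in the pellet.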